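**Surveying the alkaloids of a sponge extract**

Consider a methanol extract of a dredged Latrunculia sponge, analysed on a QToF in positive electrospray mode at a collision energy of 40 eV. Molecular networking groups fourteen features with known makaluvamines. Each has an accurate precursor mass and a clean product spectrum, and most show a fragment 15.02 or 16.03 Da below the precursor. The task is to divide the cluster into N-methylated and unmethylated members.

A quick tally of these losses risks labelling unmethylated compounds as N-methylated. The pyrroloiminoquinone core itself can release •CH₃ and CH₄, apparently by rearrangement, and better mass accuracy cannot distinguish identical lost formulas.

Compare each feature with its unmethylated parent in the same class. Assign putative N-methylation when both the precursor and the core-retaining fragments gain CH₂ (14.0157 Da), allowing for other carbon substituents, or when an N-methyl reference spectrum matches. For makaluvamines, compare core ions at m/z 188.0818 and 202.0975. Methyl loss alone places a feature in neither group.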